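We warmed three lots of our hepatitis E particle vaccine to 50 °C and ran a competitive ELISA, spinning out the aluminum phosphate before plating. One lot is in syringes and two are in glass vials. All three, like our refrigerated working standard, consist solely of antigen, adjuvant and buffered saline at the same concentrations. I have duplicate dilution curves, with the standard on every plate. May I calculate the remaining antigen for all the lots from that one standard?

A hasty verdict that each lot needs a separate standard would discard usable data. Separate references matter when formulations differ in something that travels with the supernatant and distorts the plate response. Thimerosal can do this, reducing maximum signal and changing the slope, so that a standard lacking it may overstate potency.

Your lots contain no preservative, and their ingredients match the standard's. Go ahead with the single standard.

On each plate, fit it to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with OD the optical density and x the nominal antigen concentration. Keep those plateaus and that slope for all three lots, estimating only each sample's EC50. Native antigen, as a percentage of the standard, is 100 × standard EC50/sample EC50. If the lots began at different potencies, compare each with its starting value before attributing the shortfall to warming.

Apply the routine acceptance checks. Samples should track the standard's shape, known dilutions should recover at 80–120%, and relative standard deviations should be no more than 20%.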